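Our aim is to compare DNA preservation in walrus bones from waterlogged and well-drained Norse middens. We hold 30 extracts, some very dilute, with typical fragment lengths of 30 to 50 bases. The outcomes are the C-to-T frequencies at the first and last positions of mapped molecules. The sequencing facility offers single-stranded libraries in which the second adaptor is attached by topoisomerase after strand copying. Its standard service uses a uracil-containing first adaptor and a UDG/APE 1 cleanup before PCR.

**Choice of preparation.** We will request a dSpacer adaptor and no enzymatic cleanup, because the standard service could remove one of our two outcomes. UDG cannot distinguish adaptor uracil from deaminated cytosine in walrus DNA. At the time of digestion, only the original strand is joined to the second adaptor, and its copy still awaits fill-in. The 3′ C-to-T rise can be almost entirely lost, which we might misread as good preservation. The 5′ rise persists, for reasons not understood.

**Library construction.** The first adaptor will be short, 5′-phosphorylated and HPLC-purified, with the uracil near its 5′ end replaced by dSpacer, a stable mimic of an abasic site. Purification limits unphosphorylated contaminants, a probable source of dimers. After ligation, strands will be copied with Taq, joined to the second adaptor and purified. Neither UDG nor APE 1 will be added. Nicks will be filled in the PCR mix for five minutes at 72°C before denaturation, and a uracil-tolerant polymerase will perform the amplification.

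**Dimer controls.** Blanks will test the reported ability of dSpacer to work without APE 1. Since it is less effective than digestion at very low input, we will locate the onset of dimers with a dilution series before committing our weakest extracts.

**Damage analysis.** An initial shallow run will provide separate substitution plots for each end. We expect C-to-T to climb at both, without the 3′ G-to-A rise typical of double-stranded libraries. Normal yield, insert size and mapping rate will not count as evidence that damage was retained.

**Contingency.** Any library inadvertently digested will be excluded from the midden comparison and rebuilt from its extract without UDG before authenticity is judged. Support for this precaution comes from few samples and a single protocol. Should the facility offer a workflow that gives the copy both adaptors before digestion, we will accept it only if treated and untreated aliquots give matching profiles.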